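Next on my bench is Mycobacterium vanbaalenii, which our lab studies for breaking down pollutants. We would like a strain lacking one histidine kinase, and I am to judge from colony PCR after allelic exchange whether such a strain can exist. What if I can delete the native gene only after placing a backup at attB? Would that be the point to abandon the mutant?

Quitting then could cost us a usable strain. In its relative M. smegmatis, a pdtaS deletion survives withdrawal of the backup, so I'll try withdrawing ours. Once I know it is the last intact copy, I'll transform in parallel with equal amounts of empty and kinase-carrying attB vectors bearing a fresh marker. Selection will be for that marker alone, with a long incubation. Swaps must lose the previous marker, and nulls must pass PCR and Southern blotting. If only the kinase vector swaps in, I'll shelve the knockout as probably lethal. Comparable yields per microgram mean I keep the null and measure its growth.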